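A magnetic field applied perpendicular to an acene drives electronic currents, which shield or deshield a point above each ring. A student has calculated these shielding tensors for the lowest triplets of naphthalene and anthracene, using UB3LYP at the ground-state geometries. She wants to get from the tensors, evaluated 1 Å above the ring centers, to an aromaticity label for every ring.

Computed shielding reflects the approximate wavefunction as well as the molecule. Thus NICS(1)zz = −σzz (orbital part) = R + e, where R is the full π-space CASSCF value and e is the method's deviation. For small acene triplets, UB3LYP has e of roughly +10 to +30 ppm, even without appreciable spin contamination. Hence R ≈ 0 looks antiaromatic.

Because e varies, calculate R directly with CASSCF-GIAO when affordable. Otherwise, add UHF at identical geometry and basis, where e is usually negative. Agreement supports a label, while modest values straddling zero suggest nonaromaticity without strictly bounding R.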